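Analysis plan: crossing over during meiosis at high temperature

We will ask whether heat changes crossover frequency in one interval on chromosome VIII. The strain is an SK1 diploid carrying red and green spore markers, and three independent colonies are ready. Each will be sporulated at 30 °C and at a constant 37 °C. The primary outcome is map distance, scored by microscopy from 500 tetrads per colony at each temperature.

Both groups will sporulate on plates. Near its upper temperature limit, SK1 can nearly fail in shaken acetate while most cells on agar form asci. We will pellet 5 mL overnight YPD cultures, resuspend in 450 µL water, and spread 150 µL per plate (1% potassium acetate, 0.1% yeast extract, 0.05% glucose, 2% agar). Incubation will last ten days. Because evidence for this advantage covers few strains, we will confirm tetrad yield by counting 200 cells twice. A lower temperature or heat pulse will be considered only if plates also fail.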